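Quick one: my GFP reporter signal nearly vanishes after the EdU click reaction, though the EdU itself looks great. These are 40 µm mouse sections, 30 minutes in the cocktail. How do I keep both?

Stain with an anti-GFP antibody after the click reaction. Copper and the reactive oxygen it generates kill GFP fluorescence, but polyclonal antibodies usually still recognize the protein, so even your existing sections should be rescuable.

Wash out the cocktail thoroughly, block, and incubate free-floating in chicken anti-GFP at about 1:1000 with 0.3% Triton for 24 to 48 hours at 4°C. Follow with a 488 secondary, keeping EdU in red or far red. If the staining is weak, apply the antibodies first and postfix for 10 minutes in 4% PFA before clicking.

If you need native fluorescence, use a low-copper picolyl azide kit such as Click-iT Plus. Try 15 and 30 minutes beside a section with no cocktail, and check that EdU still labels the full depth.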